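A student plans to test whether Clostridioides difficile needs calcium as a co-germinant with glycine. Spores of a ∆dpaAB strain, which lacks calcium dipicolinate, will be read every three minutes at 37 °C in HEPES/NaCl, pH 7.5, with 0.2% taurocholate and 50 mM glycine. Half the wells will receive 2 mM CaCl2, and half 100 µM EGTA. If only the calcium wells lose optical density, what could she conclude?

Her negative condition eliminates a component, although her question concerns just one of its uses. When several functions rest on the same component, they fail together, and the one under study looks more necessary than it is. Protein chemists meet this when they replace phosphorylation sites with alanine and also weaken a partner's binding nearby, probably by altering residues that it touches.

Here the intended loss is a signal, which works at tenths of a millimolar and above. The unintended loss is the background calcium. As little as 2–10 µM EGTA inhibits germination, probably because some step needs a calcium cofactor. She could conclude that chelation blocks germination, but calling the co-germinant essential would overreach.

Her negative wells should contain ordinary buffer with no added calcium, and no chelator. A fall of about 10–15% in an hour, beyond that of a nongerminating control, would show that the signal is dispensable. Depletion needs its own experiment. She should titrate EGTA up to 50 µM, find the lowest dose that largely blocks germination, and compare no addition, EGTA, equimolar CaCl2, and both. A trace requirement is supported if that calcium at least partly rescues but does not stimulate by itself.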